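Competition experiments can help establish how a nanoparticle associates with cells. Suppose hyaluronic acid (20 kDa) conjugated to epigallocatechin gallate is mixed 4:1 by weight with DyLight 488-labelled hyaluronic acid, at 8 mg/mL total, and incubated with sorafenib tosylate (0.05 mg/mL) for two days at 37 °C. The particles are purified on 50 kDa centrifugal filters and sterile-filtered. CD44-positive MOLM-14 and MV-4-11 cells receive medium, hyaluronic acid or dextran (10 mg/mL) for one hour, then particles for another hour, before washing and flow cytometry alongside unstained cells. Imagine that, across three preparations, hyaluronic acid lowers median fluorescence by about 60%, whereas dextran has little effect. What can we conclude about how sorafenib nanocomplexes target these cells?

Excess free hyaluronic acid occupies its receptors, blocking particles that use the same sites, while dextran controls for simply adding a polysaccharide. Could labelling have altered particle size or charge enough to mislead us? The labelled fifth of the polymer has the same anionic backbone as the rest, and every group receives the same particles. A modest change might shift overall uptake, but would hardly create binding that hyaluronic acid selectively blocks.

The nanocomplexes therefore associate with these cells largely through hyaluronic acid receptors, most probably CD44, although antibody blocking or knockout would be needed to identify it. The remaining 40% may reflect incomplete competition, nonspecific association and autofluorescence. The signal includes both bound and internalized particles.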